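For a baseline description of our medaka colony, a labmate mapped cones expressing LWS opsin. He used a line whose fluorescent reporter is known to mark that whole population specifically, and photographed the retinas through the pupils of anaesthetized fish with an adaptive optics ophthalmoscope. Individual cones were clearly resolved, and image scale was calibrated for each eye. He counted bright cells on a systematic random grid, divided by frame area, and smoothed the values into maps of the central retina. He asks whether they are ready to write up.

These counts arise from light emitted by cones sitting in place in a living eye. Each resolved spot is a reporter-expressing cell, and the calibration converts each frame into a retinal area. Counting the spots is therefore a direct way to obtain the density he wants.

Maps of opsin-labelled cells become doubtful when the label comes from wholemount in situ hybridization. That treatment seems to pull photoreceptors off the isolated retina, reducing counts and sometimes displacing peaks, and densities are then better taken from a fixed, unhybridized eye. Here the pictures were taken through the pupil, with no dissection, permeabilization or hot washes, so that source of loss never existed. There is no reason to sacrifice fish for a second set of counts or to adjust the numbers upward.

He should go ahead and write up the maps as they are. The methods should give the frame size, grid spacing, smoothing kernel, scale calibration and coefficient of error, and the conclusions should refer to the central retina that he imaged.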